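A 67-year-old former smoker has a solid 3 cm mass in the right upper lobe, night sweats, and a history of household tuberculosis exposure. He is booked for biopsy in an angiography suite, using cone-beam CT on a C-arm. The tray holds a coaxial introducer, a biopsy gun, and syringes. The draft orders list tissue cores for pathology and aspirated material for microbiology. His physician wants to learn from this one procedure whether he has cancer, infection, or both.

**1. What should change in the orders, and why?**

Part of the aspirate should go to pathology as a cell block. Whichever scanner guides the needle, cores can fragment or catch only the inflammation beside a tumor. Suction collects loose cells that cutting can miss. A cell block alone finds fewer cancers than cores, but it finds some different ones, so adding it may roughly halve the misses. Make it even when the cores look good.

**2. How should the specimens be collected and divided?**

Fix two or three cores in 10% formalin and request organism stains. Remove the gun, attach a 10 mL syringe directly to the introducer, and aspirate before withdrawing. Try this even if coring failed, provided he is stable. Check position against the initial images, since bleeding can enlarge the apparent target, and blood and necrosis obscure tumor cells.

Keep the microbiology portions sterile and unfixed. Inoculate a mycobacterial/fungal bottle if the laboratory accepts this, reserve a portion for tuberculosis PCR, and add an anaerobic bottle if bacterial infection is suspected. Put the remainder in formalin for a paraffin cell block, which can also support immunohistochemistry. No best split is known, so agree on minimum volumes with both laboratories. Monitor for pneumothorax and hemoptysis.

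**3. How should the results be read and the benefit checked?**

Malignancy in either specimen counts as positive. Pursue a suspicious mass despite benign pathology or a positive culture, because cancer and infection can coexist. Read stains, culture, and PCR together, expecting them still to miss about a third of infections.

The evidence is retrospective and from one center, and any added risk is unmeasured. Extra cores or culture of a fresh core remain reasonable. To check locally, record each specimen separately and confirm diagnoses by surgery, further biopsy, microbiology, or about two years of follow-up. Divide cancers found only by cell block by all confirmed cancers, counting inadequate specimens as misses.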